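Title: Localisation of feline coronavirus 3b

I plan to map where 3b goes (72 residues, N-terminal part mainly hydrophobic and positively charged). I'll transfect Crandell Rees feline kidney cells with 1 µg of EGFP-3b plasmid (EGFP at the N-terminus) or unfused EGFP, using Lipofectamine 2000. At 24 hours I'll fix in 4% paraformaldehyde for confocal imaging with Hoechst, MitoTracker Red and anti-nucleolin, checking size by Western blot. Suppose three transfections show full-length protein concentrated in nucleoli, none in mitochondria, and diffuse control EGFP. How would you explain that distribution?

I first want to know what separates the fusion from the EGFP control. At roughly 35 kDa, the fusion can still diffuse through nuclear pores, so it needs no active import signal to reach nucleoli. A basic patch binding nucleolar RNA or acidic proteins could then retain it. Overexpression may exaggerate this, but diffuse EGFP shows that the accumulation depends on the 3b sequence, and the blot argues against a fragment being responsible.

Next I compare the fusion with native 3b, and here the control cancels nothing. Free EGFP tells me whether the tag adds a destination, but it cannot tell me whether the tag removes one. A hydrophobic, positively charged N-terminal segment looks much like a mitochondrial targeting sequence. Presequences of this kind generally need to be at the very N-terminus to engage the import machinery and lead the chain through. In this construct, about 240 residues of tightly folding EGFP come first. That could abolish import altogether, while a nucleolar retention patch would work from almost any position. Since the tag sits directly against the likely signal, I consider masking probable.

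The full-length band does not reassure me on this point, because a protein that never entered mitochondria would also escape presequence cleavage. Three transfections would simply reproduce the same block.

I would therefore explain the distribution as real nucleolar retention by 3b, with mitochondrial targeting probably hidden by the N-terminal EGFP. Native 3b most likely reaches both compartments, although that needs testing. I would make 3b-EGFP with the tag at the C-terminus, expecting mitochondrial signal alongside the nucleolar signal, and confirm it with a small C-terminal epitope or an antibody against untagged 3b. Fusing just the N-terminal segment ahead of EGFP would test whether it is sufficient for targeting. Until then, I would not report that 3b is absent from mitochondria.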